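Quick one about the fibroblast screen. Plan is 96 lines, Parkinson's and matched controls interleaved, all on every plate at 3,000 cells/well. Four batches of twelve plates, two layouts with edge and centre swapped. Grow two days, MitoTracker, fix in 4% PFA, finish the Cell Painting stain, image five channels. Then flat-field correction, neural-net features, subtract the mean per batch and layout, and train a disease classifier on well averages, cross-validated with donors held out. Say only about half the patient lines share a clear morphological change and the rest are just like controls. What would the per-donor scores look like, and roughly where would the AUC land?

AUC is the chance that a random patient outscores a random control. Your altered lines should win nearly all those comparisons and the other patient lines about half. Could batch or well position distort that? They would have to track diagnosis or drown a clear phenotype, and both are unlikely with every line on every plate, the groups interleaved, positions swapped and batch and layout means removed.

So expect two clumps of patient scores, one clearly high and one sitting on top of the controls. The donor-level AUC should be roughly 0.5 × 1 + 0.5 × 0.5 = 0.75, with a standard error of about 0.05 for 96 donors.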